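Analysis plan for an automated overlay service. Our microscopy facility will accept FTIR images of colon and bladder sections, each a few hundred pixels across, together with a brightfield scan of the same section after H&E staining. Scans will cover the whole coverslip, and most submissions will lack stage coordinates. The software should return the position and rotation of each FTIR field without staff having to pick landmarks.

Most pipelines would cluster both images and maximize mutual information (MI). For small fields, however, that score tends to peak in large background areas, even when background has its own class. We will use restricted mutual information (RMI), which softly penalizes pairing tissue with background while leaving tissue clusters free to correspond.

The software will resize each scan to the FTIR pixel size and assign label 0 to background, using glass color and the integrated absorbance of raw spectra before scattering correction. Tissue will be clustered by k-means++ into eight spectral and ten stain classes. A coarse-to-fine search will then maximize

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

MI includes label 0, b is the fraction of pixels labeled 0 in both images, and m is the fraction labeled 0 in just one. We will use natural logarithms throughout and drop the final term when b = 0.

The penalty alone has not been shown to outperform MI, so commissioning will include a few hand-located fields run at α = 0 and 0.25 with everything else fixed. If 0.25 recovers them, it becomes the facility default.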